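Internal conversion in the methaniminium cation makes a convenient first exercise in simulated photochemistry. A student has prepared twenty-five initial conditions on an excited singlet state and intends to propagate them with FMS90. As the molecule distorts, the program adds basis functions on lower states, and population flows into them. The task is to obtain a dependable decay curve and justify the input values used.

Beginners commonly treat omax as a duplicate filter and increase it for a fuller basis, overlooking its second role. Acceptance requires both of these overlap conditions:

|S(parent, child)| > omax at the spawning point

|S(child, existing)| < omax after back-propagation

No extreme relaxes both. Useful functions can fail the upper condition at 0.9 and the lower one at 0.1, retarding population transfer in a way that conservation checks do not detect.

Select a value from 0.4 to 0.6 and quote the decay obtained there. Since this recommendation has a narrow empirical base, recompute across the interval without resampling. Investigate any differences by counting accepted spawns and sorting failures by condition.

The coupling threshold, csthresh, can have a stronger influence, but it improves systematically as it is reduced. Locate the coupling peaks in exploratory low-threshold runs and set it at their leading edges. Keep the standard widths, and let poptospawn be 0.01 or smaller. These precautions test internal consistency, while accuracy is best judged against exact quantum dynamics where practical.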